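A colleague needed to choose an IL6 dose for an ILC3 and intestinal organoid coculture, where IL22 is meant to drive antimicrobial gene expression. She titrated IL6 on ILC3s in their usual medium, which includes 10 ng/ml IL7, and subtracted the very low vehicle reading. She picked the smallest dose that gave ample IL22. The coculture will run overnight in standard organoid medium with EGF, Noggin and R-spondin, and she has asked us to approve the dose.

The dose cannot be approved yet, because it was chosen with IL7 present and will be used without it. IL7 can make a weak IL6 dose effective while producing almost no IL22 alone. Her subtraction would preserve that help, and the coculture could then fail for lack of IL22. This behavior is documented only in a lymphoma line, but she can readily check her own cells.

She should wash them thoroughly and repeat the titration in organoid medium, with and without 10 ng/ml IL7, for the planned duration. Both series need vehicle, her chosen dose, doses up to 50 ng/ml and a 10 ng/ml IL23 control. She should select the dose using IL6 alone minus vehicle. Subtracting that value from (both cytokines − IL7 alone) estimates how much the first design flattered it.

She also needs live counts, results per viable cell and independent repeats to distinguish secretion from survival. If viability or the IL23 response collapses without IL7, she should carry the lowest protective concentration into the coculture and describe its outcome as conditional on IL7.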